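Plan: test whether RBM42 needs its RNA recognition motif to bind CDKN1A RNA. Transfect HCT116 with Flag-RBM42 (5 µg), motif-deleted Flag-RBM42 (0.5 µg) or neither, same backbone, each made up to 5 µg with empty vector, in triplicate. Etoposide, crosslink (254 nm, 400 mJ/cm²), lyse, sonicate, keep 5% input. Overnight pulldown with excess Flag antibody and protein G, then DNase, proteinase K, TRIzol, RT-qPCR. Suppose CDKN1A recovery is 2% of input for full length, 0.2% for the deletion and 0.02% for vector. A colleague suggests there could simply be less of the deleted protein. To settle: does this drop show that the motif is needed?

I'll start by lining up the recoveries with what went into the cells. After subtracting the vector background, full length recovers 1.98% and the deletion 0.18%, a drop of about elevenfold. But the deletion was transfected at 0.5 µg against 5 µg, a tenfold difference. Empty vector equalizes total DNA, but it doesn't equalize the copies encoding RBM42.

How much less protein would explain the result? With antibody in excess, the pulldown should capture most of whatever Flag protein is there, so RNA recovery should roughly follow its amount unless binding sites are saturated. About tenfold less protein would therefore account for nearly the whole drop, and that is roughly what I'd expect from a tenth of the plasmid on the same backbone. Normalizing to input doesn't help, because it corrects for the amount of CDKN1A RNA and says nothing about the bait.

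Could the deletion accumulate so well that the lower dose evens things out? That is possible, and might be why the dose was chosen, but it would need about ten times more protein per plasmid, and nothing here shows that. Removing a folded domain could just as well destabilize it. I also notice that the deletion still recovers ten times the vector background, which suggests that it retains some association with the RNA.

So no, this drop doesn't show that the motif is needed. My colleague's explanation is the likeliest reading, since recovery per microgram of plasmid is almost identical. I'd blot for Flag in the inputs and in bead aliquots taken before proteinase K, titrate the plasmids until protein levels match, and check that the deletion still reaches the nucleus. If CDKN1A recovery remains much lower at equal amounts of captured protein, I could then conclude that the motif is needed for efficient binding.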